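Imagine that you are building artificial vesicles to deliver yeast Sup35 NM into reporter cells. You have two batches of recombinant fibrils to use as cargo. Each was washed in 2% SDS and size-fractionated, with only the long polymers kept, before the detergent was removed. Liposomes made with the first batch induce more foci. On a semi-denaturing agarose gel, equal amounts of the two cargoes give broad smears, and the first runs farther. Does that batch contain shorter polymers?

Before answering, ask what could be in the tube that this gel would miss. With exosomes collected from cells, the answer may be quite a lot. They can carry small oligomers that agarose resolves poorly, along with assemblies that fall apart in SDS. That is when you would cross-link gently with glutaraldehyde before adding detergent.

Now look at how our cargo was made. It has already been through SDS, and the small species were discarded during fractionation. What remains is long, SDS-resistant polymer, the very material that SDD-AGE is suited to comparing. Cross-linking would merely leave it unresolved at the top of a polyacrylamide gel.

So read the result in the ordinary way. The smear that travels farther represents shorter polymers. Plot intensity against migration distance for lanes on the same gel, and confirm the shift with independently prepared batches. You can then report that the first cargo is shorter on average. Whether that explains the extra foci is a separate question, for which you would also need to match liposome numbers and loading.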